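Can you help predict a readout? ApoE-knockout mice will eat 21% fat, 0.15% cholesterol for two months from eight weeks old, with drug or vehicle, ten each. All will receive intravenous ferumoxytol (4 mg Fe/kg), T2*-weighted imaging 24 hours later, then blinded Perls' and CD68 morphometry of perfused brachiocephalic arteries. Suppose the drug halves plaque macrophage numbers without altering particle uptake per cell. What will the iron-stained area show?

It helps to follow a particle after injection. It circulates for a few hours, and although most of its companions end up in liver and spleen, some cross the leaky plaque endothelium and are swallowed by macrophages. At 24 hours their iron is concentrated in lysosomes. Breakdown takes days or longer, and perfusion removes blood-borne particles while leaving the intracellular ones, so the iron should still be there for Perls' stain.

One possible complication is that fewer macrophages might each take a larger share, leaving total iron unchanged. You have stipulated equal uptake per cell, however, and plaque consumes too little of the dose to deplete the supply. Lesions after two months of diet are also fairly small and rich in accessible foam cells, so a large hidden population is unlikely.

The other is that Perls' also stains haemosiderin from old plaque haemorrhage. If that background equalled the particle signal in vehicle mice and was unaffected by the drug, a 50% fall would look like 25%. Haemorrhage is mainly a feature of more advanced lesions, though, so I would expect a minor contribution at sixteen weeks of age.

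You should see roughly half the absolute iron-stained area in treated mice, in parallel with the CD68 area, and less T2* signal loss. Expect patchy blue deposits within the CD68-positive regions, covering less area than CD68 because only some cells load enough to stain. Report area per section, since the percentage of plaque stained will fall less if the plaque also shrinks.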